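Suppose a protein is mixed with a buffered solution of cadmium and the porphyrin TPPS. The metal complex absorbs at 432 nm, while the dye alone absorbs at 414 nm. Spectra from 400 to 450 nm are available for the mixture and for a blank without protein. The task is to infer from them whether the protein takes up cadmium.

Most people would subtract the blank and look for a gain at 414 nm. That assumes all released dye stays free, yet proteins can bind it and red-shift its band.

Let R be the concentration of dye released and f the fraction of it bound to protein. With path length l and absorptivities ε at 414 nm, Beer's law gives:

ΔA = lR[(1 − f)(ε_free − ε_Cd) + f(ε_bound − ε_Cd)].

Only 18 nm separates the original bands, so protein-bound dye can resemble the cadmium complex. The second term then becomes small, and the signal scales with R(1 − f). A zero can mean either that nothing was released or that f is near one. Extra protein tends to raise f.

We must therefore push f toward zero, which is what 0.1% SDS does. Add it to complex formed from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, then add about 0.05 mg/mL protein. Verify that cadmium-free dye still peaks at 414 nm with protein and SDS.

This argument assumes the metal site survives SDS, so confirm conclusions by detergent-free calorimetry.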